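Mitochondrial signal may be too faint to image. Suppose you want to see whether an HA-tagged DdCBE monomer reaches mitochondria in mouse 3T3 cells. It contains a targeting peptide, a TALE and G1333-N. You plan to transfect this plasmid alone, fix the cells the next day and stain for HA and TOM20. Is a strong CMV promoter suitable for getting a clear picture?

Strong expression causes trouble when both DdCBE halves are present, because the assembled deaminase scatters edits across mitochondrial DNA. That is when a ribozyme or T2A linkage is worth its cost in target editing. Your cells receive only G1333-N, which cannot edit by itself, and you are measuring where the protein goes. There is no editing orientation to optimise and no reason to sequence the mitochondrial genome. Include untransfected cells to judge background staining and avoid saturating the detector. Use the CMV plasmid at your normal dose and score the overlap of HA with TOM20.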